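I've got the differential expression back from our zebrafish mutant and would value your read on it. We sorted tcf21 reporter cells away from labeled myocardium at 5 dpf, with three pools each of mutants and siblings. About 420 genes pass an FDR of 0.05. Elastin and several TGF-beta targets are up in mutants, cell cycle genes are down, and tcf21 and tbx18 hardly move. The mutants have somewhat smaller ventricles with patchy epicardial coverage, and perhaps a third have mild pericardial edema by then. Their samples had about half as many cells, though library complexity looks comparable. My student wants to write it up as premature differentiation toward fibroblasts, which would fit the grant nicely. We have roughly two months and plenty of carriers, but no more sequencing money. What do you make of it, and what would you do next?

My best bet is that you sorted a different mix of cells. At 5 dpf, elastin (especially elnb) and TGF-beta activity are prominent in the bulbus arteriosus, which has its own tcf21 reporter cells. If mutants lack ventricular epicardium, outflow cells make up more of the pool, which could give this whole signature with tcf21 and tbx18 unchanged. The patchy coverage and halved yield both fit.

Your gate may add to this. Some ventricular epicardial cells are weakly positive for myl7:mCherry-CAAX at 4 dpf, so excluding double positives probably enriches for outflow cells. Your lines and stage may differ, so compare double-positive singlets between genotypes in your sort files and locate them in confocal sections of intact hearts. If you excluded ventricular epicardium, describe the samples as probably outflow-enriched and keep those cells in future sorts.

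Next likeliest is a secondary response to poor cardiac function, or a primary proliferation defect. Premature differentiation remains possible, but these data can't establish it.

First, check the existing counts. Higher elnb, acta2, tagln and myh11a would point toward the outflow tract, whereas postnb, col1a1a and pdgfra rising without them would be more encouraging, though these markers overlap. Check that no single pool drives the result, and if you started from whole larvae, look for pharyngeal genes, since the arches also express tcf21.

The deciding experiment is HCR or conventional in situ for elnb and two of your best fibroblast hits, with reporter staining, at 3, 4 and 5 dpf. Use 10 to 15 larvae per genotype per stage across three clutches, and count ventricle and bulbus separately, blind to genotype. If expression stays in the bulbus while ventricular cell numbers fall, it is composition. If ventricular cells express fibroblast genes early and move beneath the surface, your student has a case.

Order probes now, and meanwhile run EdU to see whether proliferation falls within the ventricular epicardium. Record heart rate and fractional shortening, and analyze edematous larvae separately, since changes that precede dysfunction are more likely to be primary. Fix spare larvae from every clutch.

If the ventricular signal is real, spend month two on pSmad3 staining and a short SB431542 treatment, with treated siblings as controls. Otherwise, write it up as an epicardial coverage defect, which the same images will support. I'd keep fibroblasts out of the title until then.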